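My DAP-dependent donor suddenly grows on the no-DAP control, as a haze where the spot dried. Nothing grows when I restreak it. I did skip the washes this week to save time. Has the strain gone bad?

Your strain is almost certainly fine. Skipping the washes carried DAP into the spot, which let the cells divide a few times before running out and lysing. That leaves a haze that won't restreak, whereas a revertant or contaminant would grow again.

For the next run:

1. Pellet 1 mL of donor at about 4,000 g for 3 minutes and remove all the supernatant, using a pipette for the last drop.
2. Resuspend gently in 1 mL of LB without DAP and spin again, for two washes in total. This also removes antibiotics that could harm your recipient.
3. Spot washed and unwashed cells side by side without DAP, and put washed cells on 0.3 mM DAP as a positive control. The haze should fade or vanish with washing, though a very dense spot can still leave a faint film.

Keep DAP in the mating plate and leave it out of the selection plates. This week's conjugations are probably usable, provided you restreak the transconjugants to single colonies on selective medium without DAP.

If you ever get distinct colonies that regrow without DAP, go back to the freezer stock and pour fresh plates. If time is tight, even one wash with careful removal of the supernatant gets rid of most of the carryover.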